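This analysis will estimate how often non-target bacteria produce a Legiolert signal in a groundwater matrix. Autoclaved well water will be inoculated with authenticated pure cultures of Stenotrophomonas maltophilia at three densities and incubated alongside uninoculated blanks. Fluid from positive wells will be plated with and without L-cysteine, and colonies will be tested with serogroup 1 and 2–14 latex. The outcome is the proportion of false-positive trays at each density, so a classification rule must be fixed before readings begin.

The conventional rule rejects latex-negative isolates that grow without cysteine, which can misclassify environmental L. pneumophila that grow sparsely without it and escape both reagents. In untreated samples, typical colonies with that pattern remain presumptive until mip qPCR or MALDI-MS identifies them.

Here the water is autoclaved and receives only a known non-Legionella culture, so there is no viable environmental L. pneumophila to misclassify. We will apply the conventional rule without additional identification. Provided the blanks remain negative, we will report false-positive trays divided by inoculated trays at each density.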